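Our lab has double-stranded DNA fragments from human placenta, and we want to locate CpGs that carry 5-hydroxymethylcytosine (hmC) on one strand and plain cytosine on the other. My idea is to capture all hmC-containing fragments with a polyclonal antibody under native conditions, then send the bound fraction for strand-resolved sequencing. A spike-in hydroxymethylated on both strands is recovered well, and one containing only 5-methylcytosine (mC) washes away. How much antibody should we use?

First find out whether the antibody binds your target at all. A polyclonal can capture hmC/hmC and hmC/mC while leaving almost all hmC/C free, and raising its concentration need not help. Both your spike-ins would behave exactly as they do now while the fragments you want went down the drain.

Order a single-CpG probe as hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C, annealing each with surplus unlabelled strand. Keep some single-stranded hmC probe to confirm antibody activity. Leave roughly 0.75 nM probe overnight at 4°C with a few micromolar competitor duplex and antibody at 1:100 or 1:200. Separate on a cold native gel, extend the titration, and divide shifted signal by shifted plus free.

The deciding comparison is hmC/C against hmC/mC, because only the opposite cytosine differs. The preference has been described for just one polyclonal on short probes, so yours may differ.

If both bind similarly, choose a concentration on the plateau. If hmC/C lags badly, do the strand-resolved sequencing without antibody enrichment. Denaturing before capture would remove the bias, but also the pairing information you need.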